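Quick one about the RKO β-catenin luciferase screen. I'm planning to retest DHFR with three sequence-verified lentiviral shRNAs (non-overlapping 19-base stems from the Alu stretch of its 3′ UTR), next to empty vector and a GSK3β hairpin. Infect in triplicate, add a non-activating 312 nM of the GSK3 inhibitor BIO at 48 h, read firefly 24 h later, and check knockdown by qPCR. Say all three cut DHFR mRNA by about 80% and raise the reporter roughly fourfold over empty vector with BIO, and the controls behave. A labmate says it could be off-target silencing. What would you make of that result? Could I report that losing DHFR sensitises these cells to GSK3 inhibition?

Each hairpin is transcribed, cut by Dicer and loaded into Argonaute, after which its guide can pair with any accessible complementary RNA. Ordinarily, three non-overlapping guides have different unintended targets, so a shared phenotype points to the intended gene. Here, however, all three come from an Alu element, and closely related copies lie in the 3′ UTRs of many other human transcripts. Each 19-base guide is likely to match numerous messages perfectly or nearly so. Because those messages usually carry much of the repeat, the three guides will also share many targets.

Some loaded Argonaute therefore cleaves DHFR mRNA, while the rest silences other Alu-bearing messages. The qPCR records only the DHFR portion, whereas luciferase reflects the combined effect. Losing just one shared restraint on β-catenin could plausibly give a fourfold rise in cells primed with BIO. Sequence verification confirms only what was cloned, and neither empty vector nor the GSK3β hairpin tests this possibility.

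The labmate's objection therefore holds. The result would show that these Alu-directed hairpins raise the reporter in the presence of BIO, quite likely through shared off-target silencing, and would not justify reporting that DHFR loss sensitises the cells. The retest should use hairpins against unique DHFR sequence, checked against the transcriptome, or CRISPR interference, with and without BIO and normalised to cell number. Rescue with a DHFR coding sequence lacking the UTR would be decisive for the existing hairpins: if DHFR protein returns but the reporter stays high, the effect is off-target.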